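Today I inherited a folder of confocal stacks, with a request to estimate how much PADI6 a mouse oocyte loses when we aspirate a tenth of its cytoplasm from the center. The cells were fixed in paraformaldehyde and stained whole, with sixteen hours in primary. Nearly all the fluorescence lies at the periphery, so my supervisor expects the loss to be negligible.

My estimate depends on that empty center, which sixteen hours of staining may have created. Long waits after paraformaldehyde, even in buffer, can make PADI6 look falsely cortical. I need new oocytes, fixed and immediately processed with a one-hour, room-temperature primary. I will then divide the signal in the aspirated volume by total cytoplasmic signal. Uniform staining would mean losing about a tenth. Since other groups report inconsistent results, I will check whether holding sibling cells overnight before staining darkens their centers relative to their edges.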